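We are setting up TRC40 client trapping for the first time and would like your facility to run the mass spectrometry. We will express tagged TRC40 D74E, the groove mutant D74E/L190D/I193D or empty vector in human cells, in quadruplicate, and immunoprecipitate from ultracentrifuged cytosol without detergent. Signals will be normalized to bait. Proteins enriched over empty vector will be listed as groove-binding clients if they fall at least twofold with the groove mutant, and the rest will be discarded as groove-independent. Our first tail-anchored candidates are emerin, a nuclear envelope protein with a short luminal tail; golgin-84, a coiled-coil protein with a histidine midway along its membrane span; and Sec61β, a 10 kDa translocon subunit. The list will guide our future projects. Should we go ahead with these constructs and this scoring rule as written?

The comparison assumes that L190D/I193D simply switches the groove off, so that is the part to examine most closely.

Several other concerns are already covered. Omitting detergent preserves hydrophobic contacts, ultracentrifugation removes membranes that could bridge proteins to the bait, and normalization corrects for unequal bait recovery. D74E traps clients artificially, but that is its purpose, and both baits carry it. Sec61β will give few peptides, which limits precision without undermining the logic. Emerin's short luminal tail is ordinary for a tail-anchored protein.

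However, the groove mutations do more than remove hydrophobic surface. They place two aspartates per subunit, four per dimer, in the site that holds the membrane span, while leaving much of its hydrophobic lining intact. A uniformly hydrophobic span should bind less well, but one with a polar or basic residue might be accommodated.

Golgin-84's central histidine fits that description. Histidine is mostly neutral at cytosolic pH, but this does not remove the concern, because it can still donate a hydrogen bond and a nearby buried carboxylate favours protonation. Reduced competition from other clients could also increase its share of the mutant bait. Golgin-84 might therefore hold steady or even rise while sitting in the groove. This is an inferred risk, but replicates would faithfully reproduce it, and your rule would discard a real client along with any similar ones.

I would go ahead with the constructs but change the scoring rule, with two precautions. First, keep proteins that fall at least twofold as groove-dependent candidates, and label the other enriched proteins unresolved. Second, before excluding any unresolved tail-anchored protein, compare its binding to D74E with and without its membrane span. For golgin-84, include a histidine-to-leucine version against both baits, which should become sensitive to the groove mutations if this explanation holds.

I expect emerin and Sec61β to fall. I am unsure whether golgin-84 will, but confident that failure to fall cannot establish groove independence.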